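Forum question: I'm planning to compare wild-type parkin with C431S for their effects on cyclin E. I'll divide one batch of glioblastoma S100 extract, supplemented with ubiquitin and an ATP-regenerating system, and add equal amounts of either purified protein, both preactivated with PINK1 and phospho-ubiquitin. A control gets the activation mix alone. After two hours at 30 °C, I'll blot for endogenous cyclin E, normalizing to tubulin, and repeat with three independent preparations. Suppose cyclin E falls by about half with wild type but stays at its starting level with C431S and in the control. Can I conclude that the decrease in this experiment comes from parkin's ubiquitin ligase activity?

A catalytic mutant isolates ligase activity provided it differs from wild type in little else. Cys431 is the residue that accepts ubiquitin from the E2, and replacing it with serine blocks normal transfer while largely preserving the fold. The serine can trap ubiquitin as an oxyester, but at only one molecule per parkin, this should hardly affect a supplemented extract. The mutant also matches your control, so there is no sign that it is masking some background loss of cyclin E.

In cells, I would worry that parkin had changed cyclin E transcription or the cell cycle distribution, but neither can happen in aliquots of one S100. PINK1, phospho-ubiquitin and the extract's own ligases are present in every tube, and the stable control shows that they don't cause the decrease alone. A contaminating protease would have to accompany wild type and spare the mutant across three independent preparations, which is unlikely for proteins differing by one atom.

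The band could fall because cyclin E is degraded or because it moves into ubiquitinated species higher up the gel. Parkin could also act through another protein in the extract. These possibilities would matter if you were claiming proteasomal degradation or a direct substrate, but all of them depend on parkin transferring ubiquitin, which is all you are asserting.

So yes, go ahead as planned. With that result, there would be little risk in attributing the decrease in this extract to parkin's ubiquitin ligase activity.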